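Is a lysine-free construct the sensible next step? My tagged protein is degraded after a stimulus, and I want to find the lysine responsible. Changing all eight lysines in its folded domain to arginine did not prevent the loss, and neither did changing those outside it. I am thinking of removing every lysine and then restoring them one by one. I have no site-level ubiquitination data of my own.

Work from the wild-type protein instead. Your add-backs would all carry a heavily mutated domain, and that may be why you have seen nothing yet. One replacement can stabilize a protein while its neighbors in the same construct erase the effect. This is not documented widely enough to say how likely it is in your case, but it is easy to check.

Search public ubiquitination data from any tissue, then mutate the top sites individually and in one small group. If nothing is listed, conservation and surface exposure offer weaker guidance. With only eight lysines in the domain, you can simply make all eight singles.

Measure each against wild type before applying the stimulus. Disappearance is particularly poor evidence when a mutant starts low, and a normal level still does not exclude a hidden effect. After stimulation, count the cells retaining signal at matched times in several independent lines.

If no single mutant persists, try small combinations, including sites outside the domain. If one does, check its localization, and get biochemical evidence before naming it the ubiquitin attachment site.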